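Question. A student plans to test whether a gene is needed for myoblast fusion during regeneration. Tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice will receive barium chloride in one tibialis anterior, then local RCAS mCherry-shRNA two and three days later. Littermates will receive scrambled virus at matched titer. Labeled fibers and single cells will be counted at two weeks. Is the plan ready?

Model answer. Infection itself might affect repair, but the matched scrambled group accounts for that.

The plan pushes cells into the state that the vector prefers. Such a step misleads when it erases the state being investigated, as injury does in a test of quiescence. For that purpose, repeated tail-vein doses of concentrated RCAS can label enough satellite cells without injury, although results vary among labs and a pilot would be needed.

This question, however, concerns regeneration. Injury creates the very process being measured, and at two to three days the satellite cells' progeny are dividing vigorously, which suits RCAS. No resting baseline needs protecting. The student should injure, infect and compare fusion between groups as planned.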